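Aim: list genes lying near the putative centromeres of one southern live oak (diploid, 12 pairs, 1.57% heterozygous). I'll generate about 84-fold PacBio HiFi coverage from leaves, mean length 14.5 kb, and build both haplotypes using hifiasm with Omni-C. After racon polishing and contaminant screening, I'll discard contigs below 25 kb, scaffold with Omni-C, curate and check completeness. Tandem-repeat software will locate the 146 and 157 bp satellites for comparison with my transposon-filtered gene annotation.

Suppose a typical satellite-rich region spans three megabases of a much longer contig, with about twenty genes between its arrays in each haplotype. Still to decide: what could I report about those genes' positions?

HiFi reads are accurate enough to distinguish slightly diverged satellite copies, and a 14.5 kb read covers roughly 100 monomers. Each haplotype gets about 42-fold coverage, with ample heterozygosity to separate them. Where an array is too uniform to resolve, hifiasm usually ends the contig or misjudges the array's length.

Could the alternation of arrays and genes be a product of false joins? That would be most plausible if short pieces had been stitched together during scaffolding. Here the region lies within one long contig, with array boundaries that reads can span, and the arrangement appears in both haplotypes. Repeated matching misjoins are very unlikely, so I can accept the layout.

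I could report that about twenty protein-coding genes lie interspersed among the 146 and 157 bp satellite arrays in a typical three-megabase putative centromeric region of this tree. The list would give each gene's chromosome, haplotype, coordinates and distance to the nearest array, describing them as lying within satellite-defined putative centromeres.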